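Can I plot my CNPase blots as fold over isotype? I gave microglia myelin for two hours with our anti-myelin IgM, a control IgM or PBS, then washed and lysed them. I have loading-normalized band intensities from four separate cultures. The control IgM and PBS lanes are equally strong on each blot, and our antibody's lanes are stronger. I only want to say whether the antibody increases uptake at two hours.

Compare your control IgM lanes with PBS first. Yours match, so fold over isotype is fine. That ratio misleads when control IgM drags uptake below vehicle, as can happen in 24-hour fluorescence assays, making an ineffective antibody look active. Your denominator has not dropped at the time and in the readout you care about.

Go ahead and take antibody/isotype for each culture, compute a confidence interval on the log scale, and check that it exceeds 1 once converted back. Keep the PBS lanes in the figure to show that the baselines agree.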